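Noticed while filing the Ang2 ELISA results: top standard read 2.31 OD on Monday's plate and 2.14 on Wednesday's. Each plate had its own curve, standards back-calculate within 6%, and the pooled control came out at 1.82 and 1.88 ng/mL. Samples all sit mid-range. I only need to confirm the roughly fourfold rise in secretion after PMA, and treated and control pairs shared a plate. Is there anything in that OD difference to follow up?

No, there's nothing to follow up. A difference of about 7% in top-standard OD is ordinary between days, and small changes in development time or room temperature are enough to produce it. Running a curve on each plate corrects for exactly that.

Your pooled control shows the correction worked, since 1.82 and 1.88 ng/mL differ by only about 3%, comfortably inside the usual 10 to 15% allowance between assays. The standards back-calculate well, the samples are mid-range, and each treated and control pair shared a plate, so the shift can't account for a fourfold rise.

Calculate the PMA-to-control ratio for each pair from the interpolated concentrations, combine the results from both days, and report the geometric mean fold change with its confidence interval. Note the two pooled control values with the results and go ahead and file them.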